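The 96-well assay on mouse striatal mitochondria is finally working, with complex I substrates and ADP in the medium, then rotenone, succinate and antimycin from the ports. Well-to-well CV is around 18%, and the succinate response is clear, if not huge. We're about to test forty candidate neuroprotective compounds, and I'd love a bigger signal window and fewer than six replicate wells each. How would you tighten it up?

I'd start with mitochondrial loading and attachment, the usual sources of scatter. Titrate 1 to 6 µg per well, aiming for ADP-stimulated rates around 200 to 400 pmol/min without oxygen depletion. Dispense 20 µL from one frequently mixed suspension, spin at 2,000 g for 20 minutes at 4 °C, add warm medium gently and start promptly.

For the window, check your complex I substrates. Oxaloacetate formed from malate inhibits complex II, and the inhibition can linger after rotenone. Glutamate removes oxaloacetate, whereas α-ketoglutarate favours its formation, so replace any α-ketoglutarate before screening. It can lower the succinate rate and could hide a compound's effect. On the same trial plate, compare your current mix with 10 mM glutamate plus 0.5 mM malate. Include wells started on 10 mM succinate plus 2 µM rotenone, all with 4 mM ADP. If those are much faster, your sequence is costing signal. If changing substrates doesn't close the gap, screen complex II in separate wells.

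Subtract the antimycin rate and express succinate relative to each well's complex I rate to cancel loading differences. Keep the absolute rates too, because a compound could affect both.

At 10% CV, four wells can detect roughly a 25% change, whereas 18% would need about nine. Once you're near 10%, run twenty compounds per plate in quadruplicate, with twelve scattered vehicle wells and four blanks. Match DMSO throughout and confirm hits with dose responses on three independent preps.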